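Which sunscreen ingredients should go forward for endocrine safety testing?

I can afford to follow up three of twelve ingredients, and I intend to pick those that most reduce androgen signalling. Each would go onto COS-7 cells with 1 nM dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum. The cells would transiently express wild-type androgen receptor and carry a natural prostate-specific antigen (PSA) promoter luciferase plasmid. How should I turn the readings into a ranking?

First secure a signal to inhibit. In receptor-transfected COS-7 cells, 1 nM DHT hardly induces PSA luciferase, although 10 nM induces it strongly, so you would be ranking noise. The two-response-element reporter GRE2-TATA-Luc gives around 25-fold induction there at 1 nM.

Not every lab sees the same pattern, so try both with vehicle and 0.1, 1 and 10 nM DHT. Adopt GRE2-TATA-Luc if it alone responds well at 1 nM. Then calculate fractional inhibition as (DHT alone − DHT with ingredient)/(DHT alone − vehicle), and advance the three strongest inhibitors at nontoxic concentrations.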